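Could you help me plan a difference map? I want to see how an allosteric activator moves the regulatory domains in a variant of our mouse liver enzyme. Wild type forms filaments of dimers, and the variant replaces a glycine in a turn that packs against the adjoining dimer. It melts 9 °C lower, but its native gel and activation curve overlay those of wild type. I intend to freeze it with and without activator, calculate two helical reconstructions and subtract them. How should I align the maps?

Your subtraction needs matching assemblies, and you may have no filaments to reconstruct. The glycine's location and the lower melting temperature outweigh those reassuring assays, because free dimers can activate normally and gels do not predict assembly in ice.

Start both datasets with dimer-sized blob picking, boxes 1.5–2 times the dimer's length, a larger pick for pairs and no helical symmetry. Then compare dimer with dimer, aligned on the catalytic core. Evidence here is thin, so screen each condition beside matched wild type, and trace filaments only if you see them.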